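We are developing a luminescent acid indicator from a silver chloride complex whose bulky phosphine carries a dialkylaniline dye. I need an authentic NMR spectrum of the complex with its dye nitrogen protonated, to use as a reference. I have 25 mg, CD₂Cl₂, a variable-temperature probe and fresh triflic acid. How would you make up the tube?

Use HCl, because triflic acid risks precipitating AgCl and leaving you a phosphonium dye. Chloride apparently keeps the metal attached by forming a dichloroargentate, so label your reference as that probable zwitterion. Add one equivalent, as the 4 M dioxane solution, at dry ice temperature and measure at −70 °C. Should phosphorus look featureless, step through −60 to −50 °C, stopping there to limit decomposition. Accept the sample if an N–H appears and the new phosphorus doublet withstands proton decoupling. Experience covers only one ligand, so verify your dye's stable range.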